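How can an effective drug appear to do nothing? Added as chromosomes separate, MG132 stops some human cells from completing division, while fly S2 cells carry on. They are susceptible, but need dosing thirty to sixty minutes earlier, probably because uptake is slow. In general, timing imported from a fast system can disguise a lag as a lack of response.

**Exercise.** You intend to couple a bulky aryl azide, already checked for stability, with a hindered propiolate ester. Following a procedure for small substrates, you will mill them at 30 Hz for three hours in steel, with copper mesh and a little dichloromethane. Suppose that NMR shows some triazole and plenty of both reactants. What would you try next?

**Solution.** The schedule comes from easier cases, so it may expire before a workable reaction has got far. The small substrates stand where the human cells did, and your hindered pair where the fly cells did. Switching catalysts now could mean abandoning mesh needlessly.

The fly cells need only more lead time, but mesh can benefit from chemical help too. With the related propiolamides, sodium ascorbate can approximately triple a three-hour yield even though the copper starts as metal, and longer milling can double it again. The reason is unproven and examples are few, so treat your ester as a test. Compare jars containing zero and one equivalent of ascorbate, each with eight times the alkyne's mass of mesh. Quantify product against an internal standard at three, six and eight hours, inspect the mesh for etching, and extend any run that is still improving.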